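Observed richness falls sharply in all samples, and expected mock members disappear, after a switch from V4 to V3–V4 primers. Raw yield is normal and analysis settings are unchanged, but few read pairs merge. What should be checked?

Check first whether the reads still overlap after trimming. The V4 insert is about 253 bases, whereas V3–V4 is roughly 400 to 430 without primers, or up to about 465 with them. Truncation settings that suited V4 can therefore leave a gap. Longer amplicons fail first, which explains why particular mock members disappear.

Confirm the run length, then add together the retained forward and reverse lengths after primer removal. You want at least 450 bases, giving about 20 of overlap on the longer inserts. For 2 × 300 reads, truncating to around 270 forward and 210 reverse is a reasonable start, quality permitting. With 2 × 250 there is very little room to trim, and 2 × 150 cannot merge at all.

If the overlap is sufficient, look for other inherited settings. A maximum merged length near 300, or a long minimum overlap, will reject good V3–V4 pairs. Allow roughly 380 to 480 bases, and make sure that primer removal uses the new primers. The remaining likely cause is poor quality at the read ends, producing too many mismatches. Trim the worst tails while preserving overlap, or allow slightly more mismatches and filter on expected errors after merging.

The quickest test is to merge the mock reads without truncation in VSEARCH and read the reported reasons for failure. Also analyse its forward reads alone. If the missing members return, the loss is in paired read processing. If they remain absent, check the new primers for mismatches to those strains, and replace any classifier trained only on V4.

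If the reads are simply too short, use forward reads for all samples, accepting lower taxonomic resolution, or resequence the existing libraries at 2 × 300. Do not use the small fraction that currently merges, because it is taxonomically biased. Even after the fix, richness will not be directly comparable with your V4 results.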